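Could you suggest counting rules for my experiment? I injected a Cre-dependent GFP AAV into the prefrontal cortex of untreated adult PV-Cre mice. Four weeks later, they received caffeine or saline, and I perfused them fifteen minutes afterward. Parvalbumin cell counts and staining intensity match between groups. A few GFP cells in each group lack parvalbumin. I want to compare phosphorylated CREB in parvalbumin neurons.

Use the usual rule and analyze cells positive for both GFP and parvalbumin. Excluding marker-negative cells becomes a mistake when a treatment suppresses the gene driving Cre, because affected neurons can retain Cre and still be labeled. Your mice were untreated until their last fifteen minutes, and their parvalbumin is unchanged, so that concern does not apply. Report the few negative cells as background labeling and exclude them. Measure nuclear phosphorylated CREB blind to treatment, average within each mouse, and compare the groups with mice as the replicates.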